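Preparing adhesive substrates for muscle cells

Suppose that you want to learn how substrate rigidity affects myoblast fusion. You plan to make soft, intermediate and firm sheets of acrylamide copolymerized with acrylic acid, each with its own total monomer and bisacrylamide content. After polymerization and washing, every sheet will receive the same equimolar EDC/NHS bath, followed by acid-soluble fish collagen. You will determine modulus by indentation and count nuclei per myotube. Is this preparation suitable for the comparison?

It is, and the way to tell is to ask which reaction builds the network that bears the load. Where dissolved, acidic tilapia skin collagen is solidified by EDC and NHS themselves, equimolar reagents restrict the stiffnesses obtainable by changing the dose, and one part NHS to ten parts EDC gives better control. Here, however, radical polymerization has already built the network. The bath merely activates acrylic acid carboxyl groups so that collagen can bind through its amines, and cutting back the NHS would do nothing to widen the range of rigidities.

Dissolve the two reagents in mildly acidic MES buffer just before use. Immerse all the sheets for the same time, typically 15 to 30 minutes, then rinse and promptly add collagen at a single concentration. Once coupling is complete, wash away unbound protein. As with any coated substrate, confirm similar coverage and indent the finished sheets while they are hydrated. Then plot nuclei per myotube against measured modulus.

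For these myoblast substrates, keep the ordinary 1:1 bath.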